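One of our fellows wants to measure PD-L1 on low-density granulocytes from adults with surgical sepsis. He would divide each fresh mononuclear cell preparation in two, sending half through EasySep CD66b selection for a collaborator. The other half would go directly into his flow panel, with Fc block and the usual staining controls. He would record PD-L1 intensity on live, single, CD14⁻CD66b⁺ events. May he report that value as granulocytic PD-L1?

He may. The concern with CD66b in this patient group arises when a magnetically selected product is treated as a single cell type. In adults with surgical sepsis, EasySep CD66b selection from fresh mononuclear cells retains CD14⁺ monocytic cells with weak CD66b staining as well as the strongly stained granulocytes. A measurement made on that entire product therefore reflects both populations.

The fellow's measurement comes from the half that never meets the magnet. His cytometer reads each cell separately, and his gate requires cells to be CD14⁻ before their PD-L1 signal is included. A CD14⁺ monocytic cell falls outside that gate however much CD66b it displays, and whatever the reason it displays it. The selection performed for the collaborator has no bearing on which events enter his analysis.

This is the standard way to identify granulocytic cells in an unselected mononuclear preparation, and it suits his question. He should run the panel as written and report PD-L1 intensity on CD14⁻CD66b⁺ low-density granulocytes.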